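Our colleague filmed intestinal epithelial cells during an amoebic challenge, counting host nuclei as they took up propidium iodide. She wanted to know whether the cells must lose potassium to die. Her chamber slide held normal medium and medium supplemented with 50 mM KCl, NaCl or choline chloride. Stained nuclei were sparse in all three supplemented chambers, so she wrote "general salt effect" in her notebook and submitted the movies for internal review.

The movies cannot support that conclusion yet. At 50 mM, sodium and choline salts can themselves prevent most amoebic killing, so a severalfold greater potency of potassium may be invisible.

She should move to a multiwell plate and image each salt at zero and at doubling additions from about 1.5 to 50 mM. A potassium sulfate series at half the molarity will check the anion. Salts go in immediately before amoebae. At one hour, she should subtract the dead fraction in salt-matched wells without amoebae, discard injurious doses, and scale killing without added salt to 100%.

Fitting each series to a sigmoid with a free lower plateau gives its half-inhibitory concentration (IC50), expressed as added cation. Selectivity is supported if the control-to-KCl IC50 ratios have confidence intervals above one and both potassium salts agree.

Because the amoebae share the bath, a host mechanism still requires a test such as host channel silencing, plus evidence that potassium loss precedes dye entry. Control potency is known for few cell types, so she should keep both controls.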